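A biotechnologist would naturally assume that E. coli K-12, which makes no O-antigen surface sugar, cannot interfere with attaching foreign sugar chains to a protein. In fact, its residual O-antigen genes can leave most of that protein bare, possibly because their enzymes disturb the intermediates. More generally, eliminating a pathway's product does not eliminate its influence on an experiment.

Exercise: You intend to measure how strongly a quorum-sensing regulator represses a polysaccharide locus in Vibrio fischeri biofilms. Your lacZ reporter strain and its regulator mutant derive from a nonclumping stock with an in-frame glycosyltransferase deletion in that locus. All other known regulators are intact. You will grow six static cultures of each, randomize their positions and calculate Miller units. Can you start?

Solution: The design treats a disabled pathway as inert, although the remainder may affect the readout and be mistaken for the variable under test. The glycosyltransferase mutant corresponds to K-12, and promoter activity to protein modification. The risk here is reporting meaningful repression where normal biofilms have almost none. In K-12 one can delete the leftovers, because only yield matters, but this question requires the native pathway to be working.

Do not start yet. Even with the other regulators intact, a matrix deletion can produce a roughly twofold regulator effect that largely disappears in matrix-producing cells. This need not hold for every regulator, so add wild type and the regulator single mutant, carrying the same reporter. Assay all four together, homogenizing whole static cultures, and test the interaction by two-way ANOVA on log activity. If repression appears only in the deletion background, confirm it in rebuilt strains, label it background dependent, and give the intact pair's result as your answer for normal biofilms.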